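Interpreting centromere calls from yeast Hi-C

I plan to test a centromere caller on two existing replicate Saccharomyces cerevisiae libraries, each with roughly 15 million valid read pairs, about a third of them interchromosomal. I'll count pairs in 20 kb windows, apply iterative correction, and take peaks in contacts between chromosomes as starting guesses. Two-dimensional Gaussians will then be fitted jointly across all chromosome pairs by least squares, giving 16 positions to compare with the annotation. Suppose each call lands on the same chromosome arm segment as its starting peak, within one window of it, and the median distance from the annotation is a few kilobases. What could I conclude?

If this result later proved misleading, I would look first at the fitting step, because an optimizer that barely moved would also leave every call near its starting peak. Simply choosing the centre of the correct 20 kb window gives a median error of about 5 kb. A median of 2 kb would therefore suggest real refinement, while 4 or 5 kb might not. Stalling seems unlikely, though, since five million interchromosomal pairs give roughly 30 counts per window pair, with considerably more at peaks that span several windows.

The other possibility is that the starting peaks mark something else, such as clustered telomeres or poorly covered windows inflated by correction. Both replicates would share that mistake, but it would generally put calls tens to hundreds of kilobases from the annotation. Your median excludes that as the typical outcome, and the 16 individual errors will expose any exceptions.

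You could conclude that the caller typically locates S. cerevisiae centromeres to within a few kilobases at this depth, as expected from their strong clustering. Report the starting and fitted errors for each chromosome to show how much the Gaussian step adds. Performance with shallower libraries or weaker clustering would remain untested.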